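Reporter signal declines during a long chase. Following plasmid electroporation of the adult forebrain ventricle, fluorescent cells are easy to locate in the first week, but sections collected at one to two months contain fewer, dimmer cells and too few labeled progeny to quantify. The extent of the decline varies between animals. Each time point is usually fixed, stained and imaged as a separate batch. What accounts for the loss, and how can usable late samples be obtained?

The likeliest cause of fading is silencing, especially of CMV, or loss of unintegrated plasmid, with dilution in any cells that divide. Scarce progeny probably also reflect targeting, because adult electroporation mostly labels rarely dividing cells in the ependymal layer and essentially misses activated stem cells. Progeny also leave for the olfactory bulb, and some damaged cells die. Variation between animals probably reflects delivery, but separate processing confounds time with batch.

First, stain spare early and late sections together with an antibody against the reporter, including the bulbs, and image at identical settings. If the difference disappears, processing was responsible. If only dim cells are recovered, amplification may still rescue your samples. Add FoxJ1 and DCX to see whether the remaining cells are ependymal layer cells or neuroblasts.

For new animals, make the label heritable by delivering Cre to a reporter line such as Ai14, or use a CAG-driven piggyBac reporter plus transposase in wild types. Pilot this to four weeks, expecting neuroblasts to be only a few percent of labeled cells even with a GFAP promoter, because permanent labeling cannot compensate for missing the stem cells. If you need plentiful progeny or the main stem cell lineage, go straight to tamoxifen in GFAP-CreERT2 or GLAST-CreERT2 mice, SVZ lentivirus or, if age permits, neonatal electroporation.

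Stagger the surgeries so that collections coincide, or fix identically and hold sections in cryoprotectant at −20°C for one staining run. Include an early group from each surgical session to check delivery.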